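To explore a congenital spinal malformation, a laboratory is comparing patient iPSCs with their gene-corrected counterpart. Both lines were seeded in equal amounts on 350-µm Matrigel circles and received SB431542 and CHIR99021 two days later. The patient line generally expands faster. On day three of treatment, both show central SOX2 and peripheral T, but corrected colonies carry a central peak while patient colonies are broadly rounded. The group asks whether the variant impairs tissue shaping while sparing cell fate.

Work forward from the seeding. Equal inputs give equal coverage only if the lines attach and grow alike, so the faster line may have filled its circles before treatment. Full islands mostly become domes, whereas partly covered ones tend to protrude. Confinement usually produces a SOX2 center and T edge in either case. A difference in starting coverage alone could therefore give matching fates with different shapes, and the normal staining does nothing to exclude it.

It follows that the lines must be compared at matched coverage, before either fills its islands.

1. Seed aggregates of each line on 350-µm circles at several densities, including lower ones for the patient line.
2. Feed the next morning and photograph that afternoon. Calculate coverage as cell-covered area divided by island area.
3. Induce when most islands are at least about half covered and still have exposed matrix. Reseed with fewer cells if the test cultures are already full. Aim for groups near 50%, 70% and 90%, and include a deliberately confluent control for each line.
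4. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, with fresh medium daily. Expect center and edge to segregate on day two and upward growth during day three.
5. Take confocal side views. Count a localized elevation on a flat base as a protrusion and a colony-wide curve as a dome. Record protrusion frequency and height, and score markers separately.
6. Compare genotypes within each coverage group, because more cells tend to give longer protrusions even below confluence.

If patient colonies protrude like corrected ones at matched coverage, timing probably explains the original difference. If they still form domes while matched corrected colonies protrude, a shaping defect becomes worth pursuing in further clones. The density effect rests on mostly qualitative observations, mainly in one line, so the confluent controls also check that it holds in these cells.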